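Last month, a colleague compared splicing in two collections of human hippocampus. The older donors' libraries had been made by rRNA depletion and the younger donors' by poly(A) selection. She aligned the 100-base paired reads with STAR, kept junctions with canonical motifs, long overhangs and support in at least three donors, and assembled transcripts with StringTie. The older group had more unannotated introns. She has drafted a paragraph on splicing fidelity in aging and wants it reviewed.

The paragraph should wait. STAR can split a slightly mismatched, unspliced read between nearby repeat copies, inventing an intron that passes all her filters. Depleted libraries retain repeat-rich intronic RNA, so in brain, expect the affected share of spliced alignments to be roughly five to eight times that after poly(A) selection.

She should run EASTR on every sample and on the guide annotation. It aligns 100-base windows centered on each junction's two splice sites, then counts genomic copies of the similar segments. Where similarity spans both sites in register, it flags the junction if both segments map repeatedly or the joined exonic ends map contiguously. Other similar pairs need about ten hits each, and likely duplicated exons are spared. Discarding everything that overlaps a repeat would lose real introns.

She should then remove the flagged alignments, confirm that they are mostly unannotated, reassemble, and report each group's flagged fraction and recounted junctions. Flags indicate probable artifacts, and survivors remain unproven. Attributing any remaining excess to age will still require matched preparations.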